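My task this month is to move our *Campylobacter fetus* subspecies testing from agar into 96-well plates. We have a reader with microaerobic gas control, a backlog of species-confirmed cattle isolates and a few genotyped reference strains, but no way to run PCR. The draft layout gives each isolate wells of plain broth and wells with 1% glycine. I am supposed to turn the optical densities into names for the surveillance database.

Most people would start by dividing the glycine reading by the plain reading and calling a high ratio subsp. *fetus*. That would precisely measure something both subspecies can do. *Venerealis*, intermedius included, may withstand 1.1% glycine, so I need wells on both sides of that level.

I will redraw the layout with duplicates at 0, 10, 11, 12, 13 and 15 g/L, plus uninoculated blanks. Those must be final concentrations after adding a standardized inoculum. Otherwise, dilution could pull my 1.2% wells into the range that *venerealis* tolerates.

For each isolate, I will log the highest level giving clear growth. A presumptive *fetus* entry requires growth above 11 g/L, together with positive H2S and selenite results. Those reactions with a lower ceiling point to intermedius.

The threshold has only modest support on agar, and I cannot assume it transfers to broth. My typed *fetus*, classical *venerealis* and intermedius strains therefore go first. All should grow in plain broth, and only *fetus* beyond 1.1%. If they fail to separate, I cannot report from this format. Suspected *venerealis* will go to the reference laboratory regardless.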